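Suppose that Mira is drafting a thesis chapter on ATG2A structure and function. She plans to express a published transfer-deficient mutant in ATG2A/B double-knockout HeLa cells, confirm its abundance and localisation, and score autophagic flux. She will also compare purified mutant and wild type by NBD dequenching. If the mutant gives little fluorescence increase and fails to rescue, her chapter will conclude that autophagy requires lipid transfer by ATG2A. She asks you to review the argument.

The argument needs one more measurement. ATG2A holds membranes together as well as moving lipids between them, and published transfer-deficient mutants should be expected to tether poorly in vitro too. A mutant lacking both activities cannot reveal which one autophagy needs. Blots and images do not measure tethering, and weak tethering can itself lower the NBD signal. Since this expectation comes from bench experience and is not established in cells, Mira should measure the defect in her own protein.

1. Prepare 100 nm donor liposomes from 66% DOPC, 30% DOPE, 2% NBD-DOPE and 2% rhodamine-DOPE. Prepare acceptors of the same size from 60% DOPC, 15% DOPS, 15% DOPE, 5% PI3P and 5% DGS-NTA.
2. Mix them at 25 µg/mL each in 25 mM HEPES pH 7.5, 300 mM NaCl and 1 mM TCEP.
3. Run mutant and wild type side by side at a few concentrations around 250 nM. Include a no-protein control, and protein without liposomes to reveal aggregation.
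4. In the same wells, record tethering as absorbance at 405 nm and transfer as fluorescence at 485/535 nm for 90 minutes at room temperature.
5. Add 0.5% DDM, read the maximum 50 minutes later, and calculate transfer as (F − initial F) / maximum F.

Wild-type tethering with lost transfer would support her conclusion, given normal expression and localisation. Normal transfer would mean that she should not call the mutant transfer-deficient under these conditions. If both activities fall, she should check protein quality, then repeat both readouts for both proteins with 100 nM WIPI4 or His-tagged LC3B to see whether the mutant's tethering recovers.

If tethering stays low, or she submits before measuring it, the chapter should say that failed rescue is consistent with a transfer requirement but that impaired tethering cannot be excluded.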